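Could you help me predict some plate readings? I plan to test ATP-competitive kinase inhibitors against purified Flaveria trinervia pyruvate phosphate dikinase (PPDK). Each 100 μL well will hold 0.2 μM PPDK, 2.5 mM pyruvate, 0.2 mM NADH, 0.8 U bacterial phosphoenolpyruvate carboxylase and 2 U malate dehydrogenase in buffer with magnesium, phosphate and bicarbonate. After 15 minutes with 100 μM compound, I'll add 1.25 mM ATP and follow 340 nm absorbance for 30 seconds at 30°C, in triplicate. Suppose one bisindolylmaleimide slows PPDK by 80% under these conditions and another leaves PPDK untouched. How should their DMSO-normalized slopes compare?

I'll follow the signal from its source. PPDK turns pyruvate into phosphoenolpyruvate, the carboxylase turns that into oxaloacetate, and malate dehydrogenase reduces it, consuming one NADH per turnover. Assuming roughly 2 to 8 turnovers per second, I get 0.002 to 0.01 U of PPDK per well. That uses about 10 to 50 μM NADH in 30 seconds, which is measurable and well short of exhaustion. Oxaloacetate should be reduced long before it decarboxylates, and direct pyruvate reduction should be minor.

Could phosphoenolpyruvate or oxaloacetate be left behind because a compound inhibits a coupling enzyme? At 100 μM, off-target binding is conceivable. However, the carboxylase is in roughly 80-fold or greater nominal excess, and the dehydrogenase has more to spare. Partial inhibition would mainly lengthen a lag of a few seconds, so mimicking an 80% loss would take nearly complete inhibition. The carboxylase doesn't use ATP, and although the dehydrogenase has a nucleotide site, I see no reason to expect it to be shut down.

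At the last step, I wonder about colour, since bisindolylmaleimides can absorb at 340 nm. Over a path of roughly 3 mm, though, I would expect a few tenths of an absorbance unit at most. That constant offset stays within the reader's range and drops out of the slope.

I therefore expect the inhibitor to give about 20% of the DMSO slope and the inactive compound about 100%. Both traces will fall, with the inhibitor's roughly five times shallower.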